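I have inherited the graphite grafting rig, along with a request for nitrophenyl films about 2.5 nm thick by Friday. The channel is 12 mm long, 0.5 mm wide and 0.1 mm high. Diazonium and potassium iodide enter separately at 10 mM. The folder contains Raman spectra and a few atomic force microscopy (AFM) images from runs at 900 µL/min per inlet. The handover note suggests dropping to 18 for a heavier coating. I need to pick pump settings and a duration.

The height in each image comes from radicals that survived long enough to attach. Iodide generates them where the streams mix, but that also produces iodine, which captures them with k around 10¹⁰ M⁻¹ s⁻¹. Where capture dominates, their concentration is roughly production rate divided by k[I₂]. Racing flow allows little reaction, while sluggish flow lets iodine collect. I could get a lone monolayer either way, so I want the flow between them that leaves most radicals at the surface.

First I need residence times. My channel holds 0.6 µL. Dividing by total flow gives 0.02 seconds for the old setting and one second for the suggested one, both likely monolayer conditions in a short run. Aiming for 0.2 seconds puts me at 90 µL/min per inlet.

Next I will run 45, 90 and 180 for five minutes apiece, widening the range if an end wins. The guide value rests on one geometry and sparse slow-flow data. If I cannot finish bracketing, I will stay with my best measured flow.

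I will take AFM steps at identical positions, resolving 1 nm and scratching to graphite wherever holes are scarce. The Raman D/G ratios only tell me about bonds to the substrate. I will also map lengthwise, since a rise followed by a decline would warn me against slowing. The iodide side should be thinner anyway.

Then I will freeze the flow and add time, which delivers more radicals at unchanged solution composition. The first layer takes under a minute, but my target may need one to two hours. Should complete coverage become the priority, I would try about an hour at one second of residence.

If a model is wanted, I will include production, grafting, iodine formation and trapping, with no-slip walls and concentrations beside the substrate. I will fit the grafting and iodine formation constants to my profiles, then predict a withheld flow, since the iodine explanation is still an inference.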